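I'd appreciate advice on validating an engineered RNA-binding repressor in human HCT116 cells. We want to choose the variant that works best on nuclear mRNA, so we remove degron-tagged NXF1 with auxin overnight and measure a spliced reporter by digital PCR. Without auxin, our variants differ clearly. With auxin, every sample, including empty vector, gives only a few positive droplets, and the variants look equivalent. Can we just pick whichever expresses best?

What stands out is that your empty-vector signal has collapsed too. Retained mRNA can be degraded by the nuclear exosome, which would erase the differences between variants. Try restoring that control before choosing.

1. Deplete EXOSC10, the human Rrp6, together with NXF1. Include each single depletion and untreated cells.
2. Replace the overnight treatment with an empty-vector time course. Old cytoplasmic reporter falls roughly as 2^(−t/h), for time t and half-life h. Harvest as soon as it has mostly cleared, while counts can still reveal a severalfold reduction.
3. Normalise spliced reporter to a verified stable RNA to obtain S. Score each variant as 1 − S(variant)/S(empty vector) under identical treatment, and compare with its score before auxin.
4. Confirm nuclear retention after double depletion by in situ hybridisation.

This extrapolates from limited yeast work with mixed results between labs. Check that losing EXOSC10 raises the blocked control and that your parent repressor lowers it again. Another nuclease, such as DIS3, may dominate in your cells. If control counts stay near background, these data cannot rank the variants.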